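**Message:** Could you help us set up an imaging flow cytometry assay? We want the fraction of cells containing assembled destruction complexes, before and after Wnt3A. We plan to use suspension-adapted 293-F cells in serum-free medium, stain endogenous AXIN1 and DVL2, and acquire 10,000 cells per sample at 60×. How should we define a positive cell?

**Reply:** Start with your cells' ancestry. A subline inherits the foreign genes used to establish its parent, and their products can pack host proteins into structures that normal cells never make. Software that looks for bright spots will favor those structures over anything small and dispersed.

Your cells descend from HEK293, where adenoviral E1B-55k can sweep endogenous AXIN1, APC, DVL2 and tankyrase into what is typically a single perinuclear body of 1–4 µm. A spot-count gate might thus measure the fraction of cells with an aggregate, while calling cells with only tiny native complexes negative. For 293-F in suspension this is a suspicion. Derivatives probably share the bodies, but results differ among labs.

To find out, add an E1B-55k antibody, directly conjugated if the host species clash, and set its threshold with cells that lack the protein. Also settle some cells onto coverslips and take confocal stacks, because flat cytometer images can superimpose separate objects. Mask E1B-55k in three dimensions, fill enclosed holes, and see how many AXIN1 spots overlap it. Nearness to the nucleus is not enough to classify them.

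Report E1B-associated spots and other spots separately, calling the latter candidates. Confirm any Wnt3A effect after depletion with two independent siRNAs, checked by immunoblot at about 72 hours, and in a WNT-responsive line without E1B-55k.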